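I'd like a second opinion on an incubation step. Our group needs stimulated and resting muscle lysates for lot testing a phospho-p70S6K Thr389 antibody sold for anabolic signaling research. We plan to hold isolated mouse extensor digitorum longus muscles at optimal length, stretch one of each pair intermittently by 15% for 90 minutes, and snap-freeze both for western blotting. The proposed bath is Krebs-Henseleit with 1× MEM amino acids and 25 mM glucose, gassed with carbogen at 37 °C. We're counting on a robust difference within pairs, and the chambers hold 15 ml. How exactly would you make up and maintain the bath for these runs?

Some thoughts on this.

Your contrast depends on keeping resting Thr389 phosphorylation low while the muscle stays responsive. Amino acids feed mTORC1, but at 1× MEM without insulin or serum I would expect plenty of room for a stretch response. The glucose adds modest osmolality, equally on both sides. Oxygen is more of a concern at 37 °C, although mouse EDL is thin enough to be workable for this duration with continuous gassing.

Then there is what happens to the bath over time. A muscle of about 10 mg will hardly deplete 15 ml of nutrients. However, a warm, open chamber bubbled with dry gas loses water and collects whatever leaks from dissected tissue, and stress signaling could blur the difference within pairs. I can't say how large that effect would be, but replacing the medium is an easy way to limit it. The other practical issue is that concentrated amino acid stocks can be acidic, so pH has to be judged in the finished, gassed medium.

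I would make it fresh on the day with, in mM, 118 NaCl, 4.7 KCl, 1.2 MgSO4, 1.2 KH2PO4, 25 NaHCO3, 2.5 CaCl2 and 25 glucose, including 20 ml of 50× MEM amino acids per liter. Add the calcium last, after gassing has begun, to avoid precipitation. Equilibrate with carbogen for 30 minutes at 37 °C, then adjust to pH 7.4.

Let the mounted muscles settle at optimal length for 30 minutes under gentle, continuous bubbling. Replace the full 15 ml with warm, pregassed medium when stretching begins and again at 30 and 60 minutes, treating both chambers identically. At 90 minutes, blot and freeze immediately. Run that way, I think a clear difference within pairs is likely.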